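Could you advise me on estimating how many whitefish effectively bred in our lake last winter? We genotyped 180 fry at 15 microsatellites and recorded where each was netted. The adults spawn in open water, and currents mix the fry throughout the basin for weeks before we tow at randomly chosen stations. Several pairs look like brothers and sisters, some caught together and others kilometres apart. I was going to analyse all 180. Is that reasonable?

Yes, keep them all. Nearby relatives need special handling when you densely sample territorial families whose young still live at home, as with wolves. There you thin close kin within about one home range and check against demography, because thinning farther out can unexpectedly depress the estimate.

Your fry were mixed across the basin before you sampled them at random. No tow targeted a family, so the frequency of siblings reflects how reproduction was shared among parents. That is the signal you need, and deleting siblings would tend to inflate your answer.

Check the loci for scoring problems and estimate their error rates. Enter every fry as an offspring in COLONY, allow polygamy in both sexes, and choose the full-likelihood method. Repeat with different random seeds to confirm convergence, then report the sibship estimate with its confidence interval. If it is far larger than your sample, expect poor precision and consider typing more fry. Since these fish form one year class, call the result the effective number of breeders for that season.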